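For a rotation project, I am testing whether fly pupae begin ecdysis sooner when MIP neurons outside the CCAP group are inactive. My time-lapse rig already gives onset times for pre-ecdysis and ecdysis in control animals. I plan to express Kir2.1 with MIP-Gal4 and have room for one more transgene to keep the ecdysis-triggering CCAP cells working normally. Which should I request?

Onset depends on CCAP neurons in abdominal neuromeres 1–4. Any Gal4 left unblocked there makes Kir2.1, which should delay ecdysis and could hide your predicted advance. Despite its name, CCAP-Gal80 leaves MIP-Gal4 partly active in those cells. They also express bursicon, and Pburs-Gal80 or Burs-Gal80 suppresses the driver there, so request one of these. Expect the CCAP/MIP cells in neuromeres 8–9 to remain silenced. The evidence is qualitative and larval, so use your driver with UAS-mCD8-GFP to confirm that spared cells are CCAP-positive and GFP-negative at pupal ecdysis.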